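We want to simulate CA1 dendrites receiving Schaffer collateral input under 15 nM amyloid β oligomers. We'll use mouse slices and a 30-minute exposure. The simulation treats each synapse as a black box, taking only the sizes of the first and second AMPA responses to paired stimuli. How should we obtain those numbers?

Your signal passes through two stages, and the treatment may touch both. Opposing changes can then cancel, misleading anyone who assigns the result to one stage. Oligomers might desensitize receptors in advance, raising the paired-pulse ratio while increased release lowers it. That idea is unreplicated, and labs' results on desensitization are mixed. Still, anyone inferring unchanged release from a steady ratio should check their preparation with FM1-43 or pHluorin imaging.

Your black box, however, assigns nothing to either stage. Any desensitization is part of what the dendrite receives, and belongs in your numbers.

So record ordinary pairs in standard solution at several intervals, including 25 and 50 ms, before and 30 minutes after oligomers or vehicle. Enter the mean first and second responses, and label them as response sizes rather than release probabilities.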